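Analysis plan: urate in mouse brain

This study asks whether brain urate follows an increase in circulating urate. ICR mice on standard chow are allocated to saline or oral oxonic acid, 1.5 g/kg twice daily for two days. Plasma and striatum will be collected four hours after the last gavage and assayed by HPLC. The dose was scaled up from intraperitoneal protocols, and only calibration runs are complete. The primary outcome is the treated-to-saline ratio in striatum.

Establish a plasma rise in a pilot before collecting any brains for the main comparison. Injected doses are a poor guide to gavage, and the planning value for this schedule is a plasma ratio near one, apparently because uricase inhibition is incomplete. Unchanged striatal urate would then say nothing about whether brain follows blood.

The pilot will compare saline, inhibitor, inosine at 1.5 g/kg per dose, and both compounds, at roughly one, two, four and eight hours. The combination is expected to reach only about 120 µM in plasma. Its contrast with inhibitor alone will be primary, while the inosine group will reveal effects of the precursor itself. Striatal urate will be measured directly, since tissue can stay flat while plasma rises.

A precursor-free fallback is oral potassium oxonate at 250 mg/kg daily for seven days. This can raise urate in Kunming mice but comes with kidney injury, which we would assess. Evidence for each strain is thin and laboratories disagree, so our own time course will decide the regimen and collection time.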